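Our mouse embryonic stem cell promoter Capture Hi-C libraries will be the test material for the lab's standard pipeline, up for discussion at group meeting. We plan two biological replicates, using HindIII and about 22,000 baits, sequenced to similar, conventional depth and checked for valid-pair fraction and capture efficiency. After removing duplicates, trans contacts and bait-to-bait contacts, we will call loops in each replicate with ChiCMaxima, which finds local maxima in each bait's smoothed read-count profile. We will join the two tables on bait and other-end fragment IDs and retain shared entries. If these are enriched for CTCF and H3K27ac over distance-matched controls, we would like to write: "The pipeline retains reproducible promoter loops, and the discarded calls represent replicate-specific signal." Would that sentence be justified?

Let's take one real loop present in both cultures and see whether it reaches your final table. It has to be ligated, captured and sequenced, and your quality checks and matched depths should expose a gross imbalance there. Removing duplicates stops amplification from posing as support. Dropping trans and bait-to-bait contacts narrows the scope, but does so equally in both replicates.

Our loop is now a modest pile of reads spread across several neighboring HindIII fragments, each roughly 4 kb long. The counts on each fragment are noisy at conventional depth. ChiCMaxima smooths them and picks a local maximum, so a broad hill becomes a single fragment ID. Near the top of that hill, neighboring fragments have similar values, and a handful of reads can decide which wins. Replicate one might choose one fragment while replicate two chooses the next one along.

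Then we join on exact IDs, and both calls disappear, even though both libraries detected the loop. Similar sequencing depth doesn't prevent that, because even two samplings of the same library could put the summit in different places. I can't say what fraction you would lose, but I'd expect it to be substantial, though results on how well replicate calls agree differ between labs. A shared loop could also just miss the calling threshold in one replicate, which would hardly make its signal specific to the other.

Would the enrichment rescue the sentence? Distance matching deals with the obvious proximity bias, so CTCF and H3K27ac enrichment would support the biological relevance of what you kept. But it says nothing about what you discarded, which could be equally enriched. And as this is becoming the standard pipeline, the same loss would carry into later projects.

So the first half is defensible only for a strict subset of reproducible loops, and the second half isn't justified. I'd replace the exact join with matching by bait and summit distance, starting with a tolerance of around 20 kb and checking it against the observed offsets between replicates relative to distance-matched chance. If the enrichment holds for that set, write: “The pipeline retains promoter contacts called in both replicates within the stated tolerance, and these are enriched for CTCF and H3K27ac.” Describe the rest simply as calls unmatched in the other replicate.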